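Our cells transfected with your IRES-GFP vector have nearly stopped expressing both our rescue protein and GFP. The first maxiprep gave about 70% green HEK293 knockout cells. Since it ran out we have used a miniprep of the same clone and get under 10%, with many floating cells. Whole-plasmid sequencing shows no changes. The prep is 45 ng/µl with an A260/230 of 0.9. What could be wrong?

The miniprep is the likeliest culprit, since the sequence is unchanged and the trouble began when you switched preps. An A260/230 of 0.9, against an expected 2.0 to 2.2, suggests carryover of guanidine or other contaminants, and standard minipreps can also contain endotoxin, which absorbance won't reveal. Both can reduce transfection and kill cells. At 45 ng/µl, you are also adding 22 µl of eluate per microgram, which can disturb complex formation.

Make an endotoxin-free midiprep or maxiprep from a fresh colony. Aim for 0.5 to 1 µg/µl, an A260/280 of 1.8 to 1.9 and an A260/230 of at least 2.0. Check the concentration with a fluorescent dye assay, since overestimating it skews your reagent-to-DNA ratio, and confirm on a gel that the plasmid is mostly supercoiled.

As a stopgap, precipitate the miniprep with 0.1 volume of 3 M sodium acetate, pH 5.2, and 2.5 volumes of ethanol. Wash twice with 70% ethanol, air-dry and dissolve in a small volume. This removes salts but won't reliably remove endotoxin.

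Next time, transfect the miniprep, the new prep and a trusted GFP plasmid side by side at 70 to 80% confluence, with a reagent-only well. If only the miniprep fails, you have your answer. If they all do, use fresh reagent, thaw earlier-passage cells and test for mycoplasma.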